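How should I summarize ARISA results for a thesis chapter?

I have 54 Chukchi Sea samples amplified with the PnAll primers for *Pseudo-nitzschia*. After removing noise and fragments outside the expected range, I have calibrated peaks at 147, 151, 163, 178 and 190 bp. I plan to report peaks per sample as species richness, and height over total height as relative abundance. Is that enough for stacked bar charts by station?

**Accepted answer**

Only three of your five sizes are confirmed *Pseudo-nitzschia*: 147 is *P. obtusa*, 151 is *P. seriata* and 178 is *P. arctica*. Treat 190 as *Fragilariopsis oceanica*, a widespread Arctic diatom that these primers amplify despite their reputation. Leave 163 unidentified, as it could also belong to another genus.

Your richness is the number of those three targets present. Adding 163, where it occurs, gives an upper estimate. For the bars, use the heights H:

proportion = H(target) / (H147 + H151 + H178)

Where that sum is zero, report no species and draw no bar. Put 190 and 163 in a second panel, each divided by total height.

Your original formula would shrink all three species wherever *F. oceanica* is plentiful. For instance, a sample containing just 178 and 190 at equal heights would show two species and 50% *P. arctica*, when the answer is one species and 100%.

Confirm your common peaks by sequencing, and make 163 a priority if adding it to the denominator changes your story. Label the axis as a share of amplified ITS1 copies, because it doesn't measure cells.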